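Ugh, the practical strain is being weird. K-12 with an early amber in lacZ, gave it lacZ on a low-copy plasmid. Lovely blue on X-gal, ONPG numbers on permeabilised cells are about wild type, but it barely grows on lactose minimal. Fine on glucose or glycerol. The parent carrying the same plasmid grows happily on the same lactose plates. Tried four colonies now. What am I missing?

You're almost certainly missing LacY. An early amber in lacZ is often strongly polar: ribosomes come off, Rho terminates the untranslated transcript, and very little permease gets made. Your plasmid restores the beta-galactosidase, but the cells still can't import enough lactose to live on. The parent is fine because its chromosomal lacY is expressed normally.

Both your assays hide this. Permeabilising the cells bypasses transport, and enough X-gal gets in without LacY to turn a colony blue. More colonies will just give you the same result.

The quickest check is ONPG on intact versus permeabilised cells, with the parent plus plasmid alongside. Grow both in glycerol with 0.5 to 1 mM IPTG, wash, and leave the chloroform and SDS out of half the samples. The strains should match when permeabilised, with the mutant much slower when intact. You can also streak them on melibiose minimal with IPTG at 42 °C, where K-12's own melibiose transport fails and growth depends on LacY.

To fix it, use a low-copy plasmid carrying lacZY or the whole operon under the lac promoter, or add lacY on a compatible plasmid. Keep expression modest, because too much permease makes cells sick, especially on lactose. An F' lac would also do, as would an amber suppressor such as supE or supF, which relieves polarity, though both can make the strain Lac+ without your plasmid. Extra IPTG alone is unlikely to help much, since the transcript still terminates early.

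If the practical needs lacZ alone to rescue growth, switch to a host with a nonpolar, in-frame lacZ deletion and intact lacY. Check the genotype carefully, because many cloning strains lack a working lacY. It's worth checking your current strain's pedigree for a separate lacY mutation too, and sequencing the gene if a suppressor doesn't restore growth.

I'd keep this strain, though. Blue on X-gal but unable to grow on lactose makes a lovely polarity puzzle for students.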